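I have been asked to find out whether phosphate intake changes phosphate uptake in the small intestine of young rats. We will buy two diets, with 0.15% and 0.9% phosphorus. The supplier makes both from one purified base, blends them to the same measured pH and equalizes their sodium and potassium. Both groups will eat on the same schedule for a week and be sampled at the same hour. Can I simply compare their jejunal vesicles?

I would worry if the richer food were just the poorer one plus NaH2PO4. That salt brings acid, which a sodium chloride control does not supply. Such food can unexpectedly push uptake up, perhaps through its acidity, although laboratories disagree about the response and I would need to test it here against a pH-matched diet.

But our diets already share their pH, as well as their base, sodium and potassium. A further control would have nothing to separate. I will compare the two groups directly and attribute a difference to phosphate intake.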